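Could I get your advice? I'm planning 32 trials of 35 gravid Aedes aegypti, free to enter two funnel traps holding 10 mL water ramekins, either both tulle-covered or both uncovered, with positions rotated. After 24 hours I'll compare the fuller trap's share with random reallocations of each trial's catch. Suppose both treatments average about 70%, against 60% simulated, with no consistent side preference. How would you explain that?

My first reading is that the females are aggregating, so that once one trap gains a few, later arrivals are more likely to join them. The fuller trap always holds at least half, but your reallocations account for that. A 60% expectation is about right for catches of roughly 15 to 20. With that many, chance scatter in the fuller trap's share is roughly seven or eight points per trial, or about two points when averaged over 16 trials per treatment. A ten-point excess in both treatments is well beyond that.

What could undo it? Independent females would also pile up if one trap were simply better, through lighting, airflow or an easier funnel. But it would take something like a 70:30 bias, and you have matched traps, rotated positions and no consistent side preference. A room bias that strong would have to keep switching direction between trials to stay hidden, and nothing here suggests one. A persistently better trap would be obvious when you tabulate the catches by trap identity.

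Then there's the cue. In uncovered traps, early arrivals can touch the water and lay, so eggs or conditioned water could attract the rest. Tulle that keeps them off the water should weaken that effect, yet the skew is about the same. So contact with the water, and eggs laid in it, don't appear to be necessary. Water vapour still passes through the tulle and can draw females in, but it comes equally from both traps and wouldn't favour either.

I think the aggregation reading holds. Gravid females are not choosing independently, and the likeliest explanation is that they respond to other females at or inside a trap, even without access to the water. Whether they use odour, sound or sight is a question for the next experiment.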